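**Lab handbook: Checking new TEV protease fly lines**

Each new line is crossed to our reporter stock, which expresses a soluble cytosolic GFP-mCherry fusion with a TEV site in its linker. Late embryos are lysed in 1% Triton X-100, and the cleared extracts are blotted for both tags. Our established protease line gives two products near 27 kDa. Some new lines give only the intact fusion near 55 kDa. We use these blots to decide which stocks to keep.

The natural first move is to compare cut and uncut bands in the ordinary lysate, and that works for this reporter.

1. **Confirm where the substrate lives.** Extra recovery tests matter for secreted proteins such as Slit, whose C-terminal fragment may stay with the matrix. Labs variously see it near 80 kDa directly or near 40 kDa after collagenase, so Slit users must check both sizes, the N-terminal fragment, and then medium, pellet and digest themselves. Our reporter is cytosolic and never meets extracellular matrix, so use the standard extract.
2. **Run the established line and a reporter-only control alongside.** They show that products are detectable and depend on the protease.
3. **Image below saturation.** Clipped bands distort ratios.
4. **Calculate product / (product + intact fusion) for each tag separately.** With comparable transfer and detection, this estimates the steady-state cleaved fraction.
5. **Keep lines that cleave reproducibly.** If the controls work, score lines showing only intact fusion as having no detectable activity.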